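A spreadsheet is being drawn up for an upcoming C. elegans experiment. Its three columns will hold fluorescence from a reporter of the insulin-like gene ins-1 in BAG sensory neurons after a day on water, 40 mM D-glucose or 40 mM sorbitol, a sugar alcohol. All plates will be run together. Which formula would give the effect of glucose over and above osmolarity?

The usual approach subtracts an equimolar control, which misleads if that solute has effects of its own. Write glucose as baseline + osmotic effect + G, and the control as baseline + osmotic effect + X, where G and X are their nonosmotic effects. The difference is G − X.

With nonmetabolizable L-glucose, X is negative, because a day at 40 mM lowers this worm reporter nonosmotically. This spreadsheet's control is sorbitol, which does not lower it, so the difference estimates G. Enter mean glucose minus mean sorbitol, with a confidence interval.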